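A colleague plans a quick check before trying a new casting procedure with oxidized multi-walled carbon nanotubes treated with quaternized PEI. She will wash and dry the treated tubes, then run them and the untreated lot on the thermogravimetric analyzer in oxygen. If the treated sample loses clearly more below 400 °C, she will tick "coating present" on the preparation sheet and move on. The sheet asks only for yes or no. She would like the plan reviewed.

The plan is sound. The concern with this material arises when someone converts the early loss into a polymer percentage. Oxidized multi-walled tubes coated with quaternized PEI lose considerably more below 400 °C in oxygen than their nitrogen-derived polymer content and a bare-tube blank would predict, probably because some of the tube carbon burns along with the coating. Anyone needing a loading should therefore estimate it from the nitrogen contents of the coated tubes, the starting tubes and the polymer applied.

Her sheet, though, asks only whether a coating is there. Untreated tubes remain largely intact to about 500 °C, so a clear extra loss at low temperature is qualitative evidence that the treatment left a coating behind. That conclusion holds whichever component supplies the lost mass. Her washing step removes unbound polymer, drying deals with the wash water, and the untreated lot is the right comparison.

Nitrogen analysis is unnecessary for this decision. She should run both samples under the same program, tick the box if the extra loss is clear, and start casting.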